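Paired antibodies are used to locate a cleaved protein: one sees every form, and the other only the precursor. But vesicles can lack precursor staining even in cells with no detectable cleavage. A fold or partner possibly screens the site.

Antibodies also underreport HIV-1 capsids in nuclei, where a host protein envelops them. Drug treatment removes it and, with methanol extraction in T cells, restores staining. In both, something present can go unstained.

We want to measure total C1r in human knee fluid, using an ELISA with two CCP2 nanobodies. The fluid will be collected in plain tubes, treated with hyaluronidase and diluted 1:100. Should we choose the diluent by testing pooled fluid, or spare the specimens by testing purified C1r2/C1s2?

The substitute omits one of the target's natural companions, so it cannot reveal whether that companion blocks detection.

| Target | Cover | Misreading |
|---|---|---|
| Precursor | Possibly a fold or partner | Cleaved |
| Capsid | Host protein | Lost |
| C1r | Possibly assembled C1, including C1q | Scarce |

Test the pooled fluid. CCP2 nanobodies that bind the purified tetramer well can fail in serum at 1:100, probably because C1 conceals their epitopes. Joint fluid may behave similarly. Here the way to remove the cover is to chelate the calcium holding it together. Dilute the pool and purified C1r with and without 5 mM EDTA, adding no calcium, and keep EDTA for specimens and standards if it selectively raises the pool's signal.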